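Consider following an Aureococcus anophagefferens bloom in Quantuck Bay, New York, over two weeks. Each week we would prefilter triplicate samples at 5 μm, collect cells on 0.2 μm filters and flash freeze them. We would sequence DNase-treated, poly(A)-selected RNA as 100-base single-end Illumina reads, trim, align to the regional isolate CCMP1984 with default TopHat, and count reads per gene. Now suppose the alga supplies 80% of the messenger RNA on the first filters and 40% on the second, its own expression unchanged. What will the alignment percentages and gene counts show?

We will see the alignment percentage fall by about half, and at equal sequencing depth the raw count for a typical gene will halve too. Counts per million aligned reads will stay essentially unchanged, with somewhat more noise among rare transcripts.

The reason is that each library samples the whole community's polyadenylated RNA, and few reads from other species match the Aureococcus genome closely enough to align. If, for illustration, 85% of the alga's reads align, we obtain about 68% alignment in the first week and 34% in the second.

We might wonder whether differences between wild cells and the reference strain could distort those figures. Default TopHat allows two mismatches per read, so divergence does cost some reads. However, CCMP1984 comes from the same region, and we use it for both dates, so that loss should be modest and shared. Changing the ratio appreciably would require a much more divergent strain to take over within a week, which is unlikely. We can read the drop as the alga's shrinking share of community messenger RNA.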